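Dear student,

A spacecraft's dust analyser is meant to sort ice grains by their mass spectra. A sodium line helps define salty grains, but one recording mode starts too late to catch it. Chloride-rich grains remain recognisable by other peaks, while phosphate-rich ones probably drop out. A definition that serves most members can quietly lose one whole kind. Now consider your project.

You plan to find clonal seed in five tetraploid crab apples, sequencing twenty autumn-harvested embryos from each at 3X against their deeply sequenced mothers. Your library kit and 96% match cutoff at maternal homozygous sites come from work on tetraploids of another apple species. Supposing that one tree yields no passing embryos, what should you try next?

Your definition of a clone was also fitted to other members of the class, so its mistakes could all land in one family. The cutoff corresponds to the sodium requirement, and that family to the phosphate grains. You would credit its mismatches to pollen and might dismiss an apomictic tree as sexual.

Some apple genotypes do mismatch their own DNA enough for this, even when ploidy, coverage and kit match those of ordinary relatives. Nobody knows why, or how commonly. The dust analyst can retreat to a better recording mode, but your difficulty follows the genotype, so you need a new baseline.

Before collecting more seed, leave that family unclassified and sequence one to three fresh libraries of the mother's DNA at 3X. Downsampling her deep reads would miss variation between libraries. If her replicates pass comfortably, keep the cutoff. If they score low, model her family separately: embryos that score as she does show no evidence of foreign alleles.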